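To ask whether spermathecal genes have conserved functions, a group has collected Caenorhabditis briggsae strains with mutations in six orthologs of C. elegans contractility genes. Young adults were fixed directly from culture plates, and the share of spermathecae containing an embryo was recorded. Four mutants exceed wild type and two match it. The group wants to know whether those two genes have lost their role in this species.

At a given ovulation rate, occupancy tracks how long embryos stay. That depends on spermathecal force plus any push from crawling. Normal occupancy therefore cannot establish normal contraction, and testing it requires removing locomotion.

Advance the four, and film first ovulations of the other two in animals immobilized on 5% agarose with 0.05 µm polystyrene beads, until exit or for 30 minutes. Compare failures and timings with identically mounted wild type, which should almost always finish. Exclude a gene only if both assays are normal. Help from crawling is an untested idea from C. elegans, so describe failures as defects under immobilization.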